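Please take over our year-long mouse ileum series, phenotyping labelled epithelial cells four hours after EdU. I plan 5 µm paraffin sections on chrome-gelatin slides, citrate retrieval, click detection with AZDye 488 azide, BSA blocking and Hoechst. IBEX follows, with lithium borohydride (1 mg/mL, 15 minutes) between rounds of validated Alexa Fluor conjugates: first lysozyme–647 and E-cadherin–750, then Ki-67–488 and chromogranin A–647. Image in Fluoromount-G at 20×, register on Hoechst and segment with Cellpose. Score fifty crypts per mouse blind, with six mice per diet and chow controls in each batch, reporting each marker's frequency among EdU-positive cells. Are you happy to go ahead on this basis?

Let's follow one section through the rounds and see what each image contains. Chrome-gelatin helps retain the tissue, Fluoromount-G can be soaked off, and Hoechst survives borohydride well enough for registration. Click chemistry comes before the antibodies, so copper cannot damage their fluorophores. Reusing 647 for lysozyme and chromogranin A is reasonable because borohydride readily reduces this cyanine dye.

The 488 channel needs more thought. We first put AZDye 488 into replicated DNA, then read Ki-67 in the same channel and the same nuclei. IBEX can remove ordinary Alexa Fluor 488 antibody signals, and the azide carries a closely matching rhodamine dye. However, clicked EdU can be much brighter and is covalently anchored, so even a small surviving fraction could rival real Ki-67 staining. Validating the antibodies does not establish that fifteen minutes erases that signal.

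Would we notice? Most cells labelled four hours earlier should truly be Ki-67-positive, so carryover would give a convincing result. A threshold based on EdU-negative nuclei would miss it, because those nuclei never held the dye. What we would lose is any small population with low or absent Ki-67, which is where a diet effect on this measure would appear. Chow controls would not rescue us, since both groups would be pushed toward 100 percent. Nor could segmentation separate two nuclear signals.

Longer bleaching might work, but it adds tissue stress and leaves a year of measurements dependent on near-complete removal from the brightest nuclei. The panel appears to leave the orange channel free, which offers a cleaner solution.

I would go ahead with one change: move Ki-67 to a validated Alexa Fluor 555 conjugate, reserving 488 for EdU. I cannot say how much EdU signal would survive bleaching, but I am fairly confident that the risk of unnoticed false double positives justifies the substitution.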